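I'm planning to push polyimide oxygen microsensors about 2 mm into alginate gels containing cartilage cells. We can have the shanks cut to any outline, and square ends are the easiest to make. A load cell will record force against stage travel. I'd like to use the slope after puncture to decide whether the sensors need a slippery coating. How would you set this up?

Order thin, pointed sensors, starting with a 20° tip at 25.4 µm thickness. Over 1.5 mm in agarose, such polyimide tips cut straight cracks at almost steady force. Square ends open conical cracks and need roughly ten times the force while burying less shaft, so their slope cannot simply be read as drag on a growing length.

That pattern isn't established for alginate or for your depth, and labs report differing results, so test it in your gel. Record several insertions and withdrawals at fresh sites, at your working depth and speed. Then film repeats with DiI, at 2 mg/mL in ethanol, to stain the cracks. Use the footage only if dyed and undyed forces agree.

If you see cones, make the tip sharper or thinner, watching for buckling. The pictures won't tell you what bears the load, so inspect the withdrawal traces too. If the sensor takes a substantial pull to remove, or force rises without cones, try your slippery coating and film again.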